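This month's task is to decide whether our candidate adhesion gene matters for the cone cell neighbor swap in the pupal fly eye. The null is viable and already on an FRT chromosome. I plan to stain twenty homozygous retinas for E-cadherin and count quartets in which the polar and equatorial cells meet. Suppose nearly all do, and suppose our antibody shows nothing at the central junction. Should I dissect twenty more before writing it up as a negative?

Another twenty would only confirm that the swap can finish when every cell lacks the gene. Flies wholly mutant for Roughest seem to manage it too, although losing Roughest from just the two enclosing pigment cells derails most quartets. My homozygotes have no mutant cells beside wild-type ones, so they cannot show anything comparable. The empty junction wouldn't help either, because Roughest and Hibris are seen at the quartet's rim and not between its cells.

The FRT chromosome lets me make marked clones straight away. For every ommatidium, I'll note whether zero, one or two cells are mutant in each of three pairs: the anterior and posterior cones, which part; the polar and equatorial cones, which meet; and the primary pigment cells. Each combination gets its own row, since a combined total would water down a defect confined to one arrangement.

I'll count once the wild-type ommatidia in that retina are done, using those with all six cells mutant as my reference. A mixed row with a higher proportion of failures would reveal what the homozygotes mask. My next dissections will go to clones.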